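Troponin, a protein that escapes from damaged heart muscle, can be high in a mouse's blood hours after a toxic dose and normal by the time the animal looks ill. Probably the leak subsides and the protein is cleared. The general point is that a signal can expire while you wait for it to strengthen.

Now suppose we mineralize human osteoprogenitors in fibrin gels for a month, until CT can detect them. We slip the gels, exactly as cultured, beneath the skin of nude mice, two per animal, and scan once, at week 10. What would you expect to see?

Notice the long blind interval, during which a body can remove what was there at first. Our mineral could go the way of the troponin, and our scan would be the belated blood test. We might write off implants that were usable for weeks.

I suspect we'd see little. In a related gel, gelatin methacryloyl, mineral without an osteoinductive factor shows in weeks 1–3 and can be resorbed after about week 5. The evidence is sparse, the reason is unsettled, and fibrin may keep different time. So scan a few implants at baseline and weekly through week 5, and schedule your measurements ahead of any substantial fall. If you need ten weeks, add BMP-2 at implantation and check that the mineral lasts.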